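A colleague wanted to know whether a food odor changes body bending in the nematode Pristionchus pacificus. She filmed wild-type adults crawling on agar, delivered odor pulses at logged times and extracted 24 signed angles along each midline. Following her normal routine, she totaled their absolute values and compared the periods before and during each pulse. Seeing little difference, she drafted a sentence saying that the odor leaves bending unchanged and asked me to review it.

Totaling absolute angles is the customary approach, but it lumps propulsive undulation together with turning. In C. elegans, these tend to trade off. An animal that steers less and undulates more strongly can keep nearly the same total, and yours might do likewise. A signed mean or phase test could overlook this too, if the change has no consistent side or timing within the wave.

Before keeping that sentence, please analyze the two modes separately. Pool wild-type P. pacificus postures, including straight travel and turns, and find their principal components, known as eigenworms. Apply the same leading pair, e₁ and e₂, before and during odor. For each angle vector θ, the undulating posture is u = (θ·e₁)e₁ + (θ·e₂)e₂, and the turning posture is the entire remainder, r = θ − u. Your new readouts are U = Σ|uᵢ| and T = Σ|rᵢ|. Continue calculating the total directly, because it is not simply their sum.

The support for this approach comes from C. elegans, so establish that it transfers. About 85% or more of the variance should fall within four components. A plot of u by body position and time should show orderly waves, with higher frequency in faster animals. T should be higher where tracks curve. Review its extreme frames for skeleton errors, and plot U against T to see whether your species shows the trade-off.

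Next, select forward crawling and average each readout around pulse onset. Windows of one to two seconds are a starting point, to be lengthened for a slower response. Score reversals and pauses on their own. Weak overall correlation with the odor signal should not deter you. Check agreement between animals and compare with shifted pulse times. If you later add calcium imaging, align to its peaks and include a calcium-insensitive fluorophore.

Should U and T move oppositely, describe one shift in bending style, without counting it as two confirmations. Should neither move, your negative conclusion will be better founded.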